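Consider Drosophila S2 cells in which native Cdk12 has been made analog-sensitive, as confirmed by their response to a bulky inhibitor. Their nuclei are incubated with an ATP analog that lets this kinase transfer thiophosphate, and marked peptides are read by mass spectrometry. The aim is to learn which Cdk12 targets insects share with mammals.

Ordinarily one labels the knock-in as it stands, but inhibition can work where labeling is inadequate. Before saturation, a site's signal scales roughly as active kinase × unoccupied sites × time. Signals below the detection limit vanish, so more kinase should expose more sites. Activity also requires a cyclin. It follows that you should express additional tagged analog-sensitive Cdk12 in these cells, confirm the rise by immunoblot and demonstrate cyclin K binding by immunoprecipitation. Whether scarcity or prior phosphorylation limits labeling remains unresolved, so verify the gain by blotting both lines for thiophosphate ester.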